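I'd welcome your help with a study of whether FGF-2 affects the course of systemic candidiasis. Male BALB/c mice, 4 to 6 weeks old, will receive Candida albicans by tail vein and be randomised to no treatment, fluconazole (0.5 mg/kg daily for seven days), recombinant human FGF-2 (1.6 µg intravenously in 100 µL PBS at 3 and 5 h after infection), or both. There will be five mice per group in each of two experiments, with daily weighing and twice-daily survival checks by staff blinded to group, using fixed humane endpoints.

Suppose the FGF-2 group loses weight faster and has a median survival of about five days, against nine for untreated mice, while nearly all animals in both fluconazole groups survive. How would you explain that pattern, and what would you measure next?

The FGF-2 animals receive protein, any contaminants, PBS and two extra injections. Endotoxin could aggravate sepsis, but at a typical specification below 1 EU/µg, the total dose would carry roughly 3 EU at most, far too little to plausibly cost four days of survival. The 200 µL of PBS and brief restraint are likewise minor, although vehicle injections would tidy the comparison. FGF-2 can lower blood pressure, but that effect is transient and would be expected to cause trouble within hours, rather than a decline over days.

The pattern therefore most likely means that FGF-2 worsens candidiasis, while fluconazole controls the fungus well enough to prevent the consequences. Survival in the combination group argues against lethal toxicity from the preparation itself, though near-complete survival could conceal a smaller harmful effect. Altered endothelium or angiogenesis favouring renal invasion is plausible, but survival alone cannot establish the mechanism.

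The next measurement should be kidney fungal burden at fixed times before deaths begin, such as days one and three, alongside fungal histology, CD31 staining, vascular leakage, creatinine and inflammatory cytokines. Higher burden would indicate greater seeding, growth or impaired clearance, whereas equal burden with worse injury would implicate the host response. Uninfected FGF-2 mice would provide the vascular baseline.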